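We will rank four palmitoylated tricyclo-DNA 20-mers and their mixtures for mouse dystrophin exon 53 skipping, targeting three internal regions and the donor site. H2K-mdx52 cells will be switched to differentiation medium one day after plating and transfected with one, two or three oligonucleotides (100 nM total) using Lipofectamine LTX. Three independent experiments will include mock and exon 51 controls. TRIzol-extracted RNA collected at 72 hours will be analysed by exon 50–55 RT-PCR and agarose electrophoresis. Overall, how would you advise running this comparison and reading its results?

Run the comparison as planned, and use it as a semi-quantitative ranking to select two or three candidates. Score each lane as skipped product divided by skipped plus unskipped product, correcting intensity for fragment length, and favour treatments that lead in all three experiments.

Holding the total at 100 nM makes the comparison fair. Each component falls to 50 nM in a pair and about 33 nM in a triple, so a mixture that beats its best single component is a better use of the same dose. A weaker mixture may simply contain less of its one effective oligonucleotide. Formal claims of synergy would need dose-response curves.

Could an advantage of mixtures come from the tricyclo-DNA chemistry itself? That would require the chemical exposure to differ between treatments, but all share the same chemistry, lipid, length and total concentration. What varies is the sequences used, and you are choosing among tricyclo-DNAs anyway, so the ranking stands.

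Keep RNA input equal and the PCR below saturation. The exon 53-skipped band should be 212 bases shorter than the main mock product, which already lacks exon 52. Sequence it once to confirm the exon 51–54 junction. The mock gives background skipping, while the exon 51 control confirms that transfection and detection worked. Treat differences of a few percentage points as ties, and where a single oligonucleotide matches a mixture, take the simpler treatment forward.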